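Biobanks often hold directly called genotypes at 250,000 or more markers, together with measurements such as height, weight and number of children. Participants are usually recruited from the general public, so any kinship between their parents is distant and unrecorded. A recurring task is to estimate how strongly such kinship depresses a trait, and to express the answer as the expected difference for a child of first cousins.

The choice of inbreeding measure matters most. Use F_ROH, the genomic fraction in long runs of homozygosity. These runs are identical by descent, so they capture the rare, untyped recessive alleles thought to cause most depression. F_UNI needs no tuning, but coincidental homozygosity at common markers dilutes its slope:

β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI).

With twice the variance, expect half the effect. Outbred samples suffer most, and recruiting more people does not remove the bias.

1. Separate ancestries and arrays. Keep autosomal SNPs with minor allele frequency of at least 5%, and drop SNPs and people with over 3% missingness. Neither impute nor prune.
2. Run PLINK with `--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`.
3. Divide each participant's total kilobases by 3,000,000.
4. Model the trait on this fraction, age, sex and ten or more principal components. Multiply the slope by 0.0625 for first cousins' children.

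Findings vary between laboratories, so obtain F_UNI with `--ibc` and test whether F_ROH dominates a joint model. Revalidate these settings for sequencing, imputed data or other species.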